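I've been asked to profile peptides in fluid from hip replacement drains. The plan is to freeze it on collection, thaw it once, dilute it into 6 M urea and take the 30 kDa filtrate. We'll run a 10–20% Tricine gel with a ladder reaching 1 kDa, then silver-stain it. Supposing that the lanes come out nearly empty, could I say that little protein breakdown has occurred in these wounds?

The obvious fear is that small peptides will run off the gel, but the Tricine system and that ladder cover this.

What bothers me more is that I'll see only what comes out in the liquid. A low yield can mean either that little was there or that little got loose. Immune cells washed from fibre-exposed mouse lungs can be few despite severe damage, possibly because congested tissue holds on to them.

My fragments could likewise be plentiful yet stuck, probably to large proteins or the membrane. I'd be underestimating them, and might call an actively degrading wound quiet.

Empty lanes wouldn't support that claim, then. Wound fluid filtered in urea alone yields peptides poorly, and the mass spectrometer won't make up the deficit. Before interpreting anything, I'll re-extract one sample three ways: plain urea, urea plus 0.05% RapiGest, and urea plus 0.1% trifluoroacetic acid. Each gets 100 µL of fluid and 30 minutes at room temperature before filtering. If the additives bring up more bands, I'll redo the series with the one that identifies most unique peptides.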